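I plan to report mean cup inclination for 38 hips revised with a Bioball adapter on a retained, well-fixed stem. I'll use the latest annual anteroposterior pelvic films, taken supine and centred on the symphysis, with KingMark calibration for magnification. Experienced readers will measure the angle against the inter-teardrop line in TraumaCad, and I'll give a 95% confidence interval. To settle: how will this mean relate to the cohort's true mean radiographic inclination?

I'm asking first what could push all 38 readings in the same direction, since the confidence interval would not reveal that. Radiographic inclination is defined in the coronal plane, so an anteroposterior film measures essentially the right quantity. Uniform magnification leaves angles unchanged, which means KingMark calibration has no bearing on this result.

Could the adapter hide the landmarks? The Bioball sits on the stem taper and changes neck length and head position, whereas inclination comes from the long axis of the cup's rim. A metal head can obscure part of that ellipse, but its ends usually remain visible. I see no reason for a consistent error there.

Next I think about the beam. With the film centred on the symphysis, each cup lies roughly 9 cm off the midline, so at a source distance of a little over a metre the rays cross it at about 5 degrees. That mainly alters apparent anteversion. For an ordinarily anteverted cup, I estimate that it adds only about 1 to 2 degrees to inclination. This would not average away, but it is small against a customary target range 20 degrees wide.

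Pelvic position is the other candidate. The inter-teardrop line corrects for obliquity, and small rotations to either side should largely cancel across patients. Sagittal tilt changes inclination by roughly 0.3 degrees per degree, so the cohort would need a shared tilt of around 10 degrees from the reference position to move the mean by 3. Nothing here suggests that, and supine is a standard reference.

I therefore expect the mean to lie close to the cohort's true mean radiographic inclination, within about 1 to 2 degrees and, if anything, slightly high. With an illustrative standard deviation of 7 degrees, the 95% interval would be about ±2.3 degrees. I would proceed as planned and report it as supine radiographic inclination.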